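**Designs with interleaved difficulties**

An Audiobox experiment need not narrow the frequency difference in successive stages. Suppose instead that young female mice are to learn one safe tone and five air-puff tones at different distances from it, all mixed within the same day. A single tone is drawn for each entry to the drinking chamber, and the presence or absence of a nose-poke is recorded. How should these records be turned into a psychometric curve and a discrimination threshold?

Each record arises because a mouse walks into the chamber, whatever her purpose. Many visits are very brief and pokeless even before conditioning, and probably often have nothing to do with drinking. Treating them as withheld responses produces more false alarms, lower d′ and a higher threshold than leaving them out. Here one false-alarm rate enters every point on the curve.

Begin with a histogram of pre-conditioning durations. If it has a distinct brief peak, fix the cutoff there, for example 3 s for a peak at 3 s. Exclude all visits of that length or shorter, across all frequencies and responses. At each punished frequency, calculate d′ as the z-score of its pokeless proportion minus that of the safe tone, then find where the curve crosses the chosen criterion. Try neighbouring cutoffs too.

Next compare each mouse's brief pokeless share at every frequency with her pre-conditioning share. A constant share supports exclusion, whereas an increase suggests that real avoidance is being discarded. The filtered curve is not necessarily more accurate, so publish both curves and thresholds, with the fraction excluded for each tone.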